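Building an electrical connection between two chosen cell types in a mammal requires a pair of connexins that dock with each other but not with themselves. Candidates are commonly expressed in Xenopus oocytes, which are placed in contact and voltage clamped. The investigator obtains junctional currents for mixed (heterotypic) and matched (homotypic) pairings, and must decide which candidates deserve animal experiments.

Selectivity should be judged in cells resembling the intended host. A variant with clear homotypic currents in oocytes may show none detectably in mammalian cells or animals, so automatic rejection can waste good candidates. The frequency of this discrepancy is unknown, and each oocyte positive needs its own mammalian test.

First, mix HEK293FT populations expressing green or far-red connexin fusions, pairing each variant with itself, its partner, Cx36 and Cx43. Internalized junctions carry label into neighbouring cells. Count single cells by flow cytometry and calculate 100 × dual-labelled cells / transfected cells. Incompatible controls typically score a few percent. Confirm membrane localization before trusting a negative.

Next, measure currents by dual patch clamp in cells lacking Cx43 and Cx45. Advance candidates with heterotypic coupling and background homotypic currents, provided the uncertainty excludes functionally important leakage. Reserve redesign for unwanted coupling in mammalian cells.

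Finally, express each variant on both sides of the circuit, comparing against untreated animals and the intended pair. Indirect readouts can overlook weak coupling, which requires paired neuronal recordings to assess.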